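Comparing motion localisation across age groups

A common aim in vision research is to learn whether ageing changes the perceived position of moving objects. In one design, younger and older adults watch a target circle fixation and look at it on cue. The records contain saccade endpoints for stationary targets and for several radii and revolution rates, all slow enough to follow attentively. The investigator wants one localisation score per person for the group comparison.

Before computing scores, establish which conditions give usable endpoints. Saccades fall substantially short of revolving targets that attention still follows, probably for reasons involving movement programming. Averaging endpoint error over all conditions could therefore turn an oculomotor difference into an apparent perceptual effect of age.

Choose a minimum gain g, defined as amplitude divided by radius, and compute the linear speed ceiling, v_max = −100 ln[(g − 0.39)/0.56]. For g = 0.85, this is about 20°/s. At radius R, admit rates up to v_max/(2πR), such as 0.45 rev/s at 7°. Select whole conditions and retain their short saccades, since filtering by distance from the orbit hides undershoot.

The constants and linear-speed scaling have a narrow evidence base and may not transfer across ages. Fit gain against linear speed in both groups with observer random effects, test whether radius contributes further, and adopt a ceiling that suits both.

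Within that range, score direction and report gain separately, without interpreting inward error as perception. If no moving condition qualifies, collect slower trials or use perceptual reports during fixation.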